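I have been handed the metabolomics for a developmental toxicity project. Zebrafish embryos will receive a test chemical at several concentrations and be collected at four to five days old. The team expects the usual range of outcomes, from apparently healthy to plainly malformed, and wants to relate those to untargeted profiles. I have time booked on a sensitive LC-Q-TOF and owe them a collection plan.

I should put one scored larva in each tube and pool only spare controls for the technical reference. My instinct is to gather dozens because they are so tiny, but one can yield as many features passing quality filters as ten. Perhaps ion suppression or saturation eats up the extra signal, though that explanation is unproven.

What decides it for me is the team's question. A malformed larva may be metabolically distinct while its healthy-looking neighbor resembles a control. Once I grind them together, no analysis will recover that difference.

I will therefore ask for about 16 embryos per concentration in their own wells, plus vehicle-treated siblings. From each condition I will take 8–12 individually frozen survivors covering the range of appearances. Each gets freeze-dried, milled in 500 µL of 80% isopropanol and spun down.

Other groups do not all get equal coverage, so my first booking goes to samples of one, two and ten larvae. I will compare filtered counts and the metabolites we care about, and reconsider only if singles clearly miss what we need.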